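Dear student,

A few dozen cells of certain bacteria, injected into a fruit fly, are enough to kill it. A slightly impaired mutant can look just as deadly, probably because it still outmatches the fly. Only at doses that spare some flies does its defect show. Any test with so much margin can overlook real damage.

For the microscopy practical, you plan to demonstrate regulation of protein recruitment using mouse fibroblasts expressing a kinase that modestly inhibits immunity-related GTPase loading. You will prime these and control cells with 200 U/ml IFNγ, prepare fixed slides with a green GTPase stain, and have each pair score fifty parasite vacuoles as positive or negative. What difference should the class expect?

Your demonstration also sets a small impairment against a large push, then records a yes or no. Whatever activity remains is usually enough for a yes. The cytokine stands in for the inoculum, the kinase for the mutation, and a positive vacuole for a dead fly. The class may well see no difference and decide that the kinase does nothing.

Routine priming can hide reduced loading, probably by making excess GTPase. Unlike death, though, a coat comes in amounts, and counting throws those away. Before preparing the slides, pilot 24-hour treatments from 0.1 to 200 U/ml and find the lowest giving dependable staining. Expect roughly 0.3, though your cells may differ. Supply slides at that dose and at 200, and have students locate vacuoles by phase contrast and measure each one's intensity above background, all at the same unsaturated exposure.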